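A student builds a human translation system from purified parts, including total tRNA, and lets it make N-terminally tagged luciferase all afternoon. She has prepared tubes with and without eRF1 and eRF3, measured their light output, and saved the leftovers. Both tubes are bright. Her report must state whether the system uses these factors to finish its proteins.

1. How can both tubes become bright? Given hours without release factors, ribosomes probably misread the stop and continue, making lengthened luciferase that remains active. Brightness therefore cannot settle her question.

2. What should she do next? She should blot both leftovers for the tag, before and after RNase A digestion. Higher bands that appear only without the factors and withstand digestion reveal dependence.

3. Will every system behave this way? It may not, as experience varies among laboratories. Run that blot on your own reactions before interpreting their brightness.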